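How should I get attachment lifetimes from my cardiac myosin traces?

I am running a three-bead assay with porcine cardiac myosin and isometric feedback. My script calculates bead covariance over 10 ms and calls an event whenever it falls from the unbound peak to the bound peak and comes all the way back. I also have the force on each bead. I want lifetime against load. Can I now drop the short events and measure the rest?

Best answer: Add a merging step first. With feedback on, covariance can jump to the unbound peak for a few milliseconds while myosin stays attached, so even your rule can cut one lifetime into several. Join neighboring events whenever the gap is under twice your window (20 ms) and motor-bead force never returns to its unbound baseline during it. Require both, since timing alone would also join real rapid rebindings. Only then filter and measure. How often these jumps occur is not established, so overlay your joins on the force trace and check that load persists.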